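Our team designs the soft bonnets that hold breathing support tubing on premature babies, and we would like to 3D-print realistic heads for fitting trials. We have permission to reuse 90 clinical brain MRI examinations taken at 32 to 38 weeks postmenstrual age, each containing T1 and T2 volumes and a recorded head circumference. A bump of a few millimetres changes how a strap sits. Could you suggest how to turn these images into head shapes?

The usual route is to feed both volumes to FSL Betsurf, but at these ages the T2 can make the scalp fit substantially worse. Average error may almost double while still looking tiny, and individual patches can be a centimetre out. Leaving out T2 improves most of the surface, although large isolated errors can remain. Simple thresholding usually shrinks those considerably, which matters for your straps.

First discard examinations with cropped scalp, motion or swelling. Cropping alone may cost you half of a brain-focused archive.

For each remaining T1, try every intensity cutoff and keep the one giving the largest w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels below and above it, and m0 and m1 are their mean intensities. Fill the head axially, coronally and sagittally, then extract its boundary.

These expectations rest on little data, so trace about a dozen heads across your ages before printing. Measure distances both ways between the tracings and the surfaces from thresholding and T1-only Betsurf. If the means are close, print from whichever has smaller extreme errors. Finally, check the recorded circumferences for a consistent bias, which would shift every bonnet size.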